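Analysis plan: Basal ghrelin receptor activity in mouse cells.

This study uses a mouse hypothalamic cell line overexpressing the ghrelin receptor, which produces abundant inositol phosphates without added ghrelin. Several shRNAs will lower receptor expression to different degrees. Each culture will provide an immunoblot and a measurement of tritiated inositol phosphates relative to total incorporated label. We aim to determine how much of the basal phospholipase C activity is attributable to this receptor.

The receptor's contribution will be estimated against knockout cells. Knockdown alone could understate it, because highly constitutive receptors can have spare capacity and signal even below blot detection. We will calculate (knockdown − knockout)/(control − knockout) and plot this against the protein fraction remaining, without assuming a straight line. Retaining about half the signal after 90% depletion will be considered compatible with entirely receptor-driven activity. That expectation is borrowed from sparse US28 evidence, and the shRNA series will show whether the ghrelin receptor behaves more proportionally.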